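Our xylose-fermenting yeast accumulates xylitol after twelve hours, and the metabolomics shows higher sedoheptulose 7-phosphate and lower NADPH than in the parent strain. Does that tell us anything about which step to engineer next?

Yes, assuming your strain uses xylose reductase and xylitol dehydrogenase, I'd tackle their cofactor mismatch first. The reductase prefers NADPH while the dehydrogenase needs NAD+, which fits both lower NADPH and xylitol accumulating as oxygen runs short. Higher sedoheptulose 7-phosphate could indicate limiting transaldolase, but may just reflect more pentose entering the pathway.

Before cloning, split a culture at about ten hours and give one flask more aeration, another a few grams per liter of acetoin to reoxidize NADH, and leave a third unchanged. Compare xylitol made per xylose consumed, then choose accordingly:

1. If either treatment lowers it, introduce an NADH-preferring reductase, such as the R276H variant of the Scheffersomyces stipitis enzyme. Water-forming NADH oxidase is an alternative if your process supplies oxygen.
2. If neither helps and xylulose stays low, increase xylitol dehydrogenase expression. If xylulose accumulates, raise XKS1 moderately, since too much drains ATP.
3. If pentose phosphates also accumulate, overexpress TAL1, then TKL1 if needed. This is a cheap construct to test in parallel.

Note when any glucose runs out, because that switch could also explain the timing and lower NADPH. If the NADPH value came from a general panel, even its direction is uncertain because it degrades and oxidizes during extraction. Before engineering NADPH supply, remeasure it and NADP+ in fresh samples with a targeted assay validated for both.

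Xylose isomerase is the fallback that avoids the mismatch, though it usually needs high expression and adaptive evolution. If that's already your pathway, delete GRE3, the likely xylitol source, and overexpress TAL1.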